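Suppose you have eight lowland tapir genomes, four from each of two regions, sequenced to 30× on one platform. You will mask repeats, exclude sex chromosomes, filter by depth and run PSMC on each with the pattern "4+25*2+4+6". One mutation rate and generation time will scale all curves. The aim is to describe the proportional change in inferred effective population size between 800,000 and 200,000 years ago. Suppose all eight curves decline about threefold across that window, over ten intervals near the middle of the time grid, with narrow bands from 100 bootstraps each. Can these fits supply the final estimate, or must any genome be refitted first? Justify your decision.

Let's first see where the window falls. If we take a tapir generation as roughly ten years, it spans 20,000 to 80,000 generations. Assuming a mutation rate near 10⁻⁸ per site per generation, segments coalescing then carry about 0.4 to 1.6 heterozygous sites per kilobase. With around two gigabases of sequence and segments on the kilobase scale, even a modest share of each genome gives us tens of thousands of segments or more. That is ample for ten intervals and fits the narrow bootstrap bands.

Bootstraps would not expose a shared bias, so we consider those next. Missed heterozygotes can distort curves at low coverage, but at 30× we expect about fifteen reads per allele, and losses are far too rare to create a threefold change. Repeat masking and depth filtering deal with most false heterozygosity from collapsed duplications.

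The time pattern is also shared. It ties the first four atomic intervals to one population size, which can produce a spurious peak at the recent end, and splitting that block would be sensible if we were interpreting that end. Our decline runs across ten intervals in the middle, well away from both that block and the coarse oldest ones. We have no reason to expect a local boundary artefact to generate or erase it.

A different mutation rate would multiply all sizes equally, cancelling in the ratio between given points on the curve. Along with generation time, it would shift which points we date to 800,000 and 200,000 years, but refitting cannot reduce that uncertainty. Nor would refitting separate ancestral structure from a change in numbers, and our stated aim is only inferred effective size.

We see little risk that the decline is a fitting artefact, so no genome needs refitting. These fits can supply the final estimate of an approximately threefold decline under the stated scaling.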